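Dear student,

To catalogue one cell type's proteins, researchers tag them with biotin in tissue sections. Sections stained to check the tagging are often discarded as spoiled. Yet with one black stain they give much the same profiles as unstained ones, probably because hot detergent uncovers the firmly attached tag. What gets detected can outlast a treatment presumed to ruin it. Now to your project.

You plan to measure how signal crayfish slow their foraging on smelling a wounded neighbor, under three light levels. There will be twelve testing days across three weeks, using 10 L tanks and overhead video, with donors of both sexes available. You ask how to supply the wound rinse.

Whenever a delicate material is needed repeatedly, it's tempting to rule out storage untested, and so throw away usable activity. Your surplus rinse resembles those discarded sections, although we know of no anchored tag in it. Writing it off would cost twelve donors and entangle donor with day.

In northern crayfish, one frozen pool can replace daily killing for about a month. Nobody knows why it lasts, other labs' experience is mixed, and your species needs its own pilot. Collect 100 mL of rinse from each of three donors, filter, pool, and freeze daily portions at −20°C straight away. After three weeks, compare thawed cue, fresh cue and water, trying 20 mL of a tenfold dilution per tank. If thawed cue matches fresh cue and clearly outperforms water, freeze a new pool for your three-week experiment, and run water controls throughout to catch fading.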